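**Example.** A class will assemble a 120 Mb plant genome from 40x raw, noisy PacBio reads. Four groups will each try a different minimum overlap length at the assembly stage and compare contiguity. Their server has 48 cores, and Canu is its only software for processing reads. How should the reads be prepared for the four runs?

Several runs invite one shared preparation, which can cause trouble when the preparing tool and the receiving tool have different standards. Reads corrected by CONSENT, for instance, can reduce Canu's NGA50 more than tenfold at this genome size, possibly because leftover errors fail its filters.

That mismatch requires an outside corrector, and this server has none. Reads corrected and trimmed by Canu are exactly what its assembly stage receives in an ordinary run, and saving them to disk changes nothing about them.

Give Canu the raw reads, and run its correction and trimming once. Each group can then run the assembly stage on that file, in its own directory, with its chosen overlap length.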